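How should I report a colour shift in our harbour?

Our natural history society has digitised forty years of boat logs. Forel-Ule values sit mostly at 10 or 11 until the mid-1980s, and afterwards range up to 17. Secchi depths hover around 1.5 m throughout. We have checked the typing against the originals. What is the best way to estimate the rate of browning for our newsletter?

Your harbour may not have browned. Eleven is where the Forel set ends, and recording 12-21 requires the Ule set. A pile-up at 11 that disappears while transparency stays put suggests somebody added Ule without noting it.

For each year, count readings above 11 in murky water, roughly 2 m Secchi depth or less. Set aside the entire stretch before they turn up consistently, even if an odd early year has some. Estimate your rate from the remainder, and report how exclusion changed it. If too few years survive, analyse transparency instead.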